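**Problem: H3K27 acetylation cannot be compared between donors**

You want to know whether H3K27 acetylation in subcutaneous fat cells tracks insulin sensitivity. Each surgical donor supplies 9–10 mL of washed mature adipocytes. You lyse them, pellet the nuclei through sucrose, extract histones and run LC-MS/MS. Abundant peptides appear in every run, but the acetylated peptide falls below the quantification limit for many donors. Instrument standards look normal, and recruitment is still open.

**Likely cause:** Histones are being lost while you collect nuclei. With adipocytes, recovery at this stage can be poor and uneven between specimens, so scarce peptides drop out. Imputing those values could turn preparation losses into apparent donor differences.

**Remedy:** Omit the nuclear preparation and acidify whole cells, which can double or triple the protein obtained. Purity remains workable because over 95% of the cell is lipid and most nonbasic proteins are insoluble in acid.

1. Draw off the medium and add 0.33 M (0.66 N) sulfuric acid. There is no settled ratio, so begin with a volume matching the packed cells. The final molarity is 0.33 × acid volume / (acid volume + leftover aqueous volume). Fat does not count.
2. Homogenize right away with five strokes in a Dounce.
3. Centrifuge at 250 × g for 10 minutes and aspirate the oil.
4. Resuspend the pellet in its own aqueous supernatant and move everything to a clean tube. Discarding either risks losing histones.
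5. Turn slowly at 4°C for 2 hours.
6. Centrifuge at 100,000 × g for an hour at 4°C. A slower spin needs validating first.
7. Precipitate the supernatant with 25% trichloroacetic acid.

**Confirm the fix:** Look for around 100 µg of protein by Bradford assay. Immunoblot starting cells beside extract, matching lanes by cell equivalents, since matching by protein conceals losses. Nearly all H3 and about 70% or more of H2B should carry through. The evidence behind this remedy is narrow, so try it on a divided specimen before changing over.

**If the peptide remains weak:** Fractionate the extract chromatographically. When you return to the insulin sensitivity question, analyze donors prepared the old way separately.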